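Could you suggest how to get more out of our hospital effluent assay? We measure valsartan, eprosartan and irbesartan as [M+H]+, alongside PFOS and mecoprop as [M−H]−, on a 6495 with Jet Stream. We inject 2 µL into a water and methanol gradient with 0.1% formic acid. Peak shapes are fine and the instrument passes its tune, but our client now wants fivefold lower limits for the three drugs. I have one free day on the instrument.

Most people would retune the source and leave the acid alone, yet that additive may be costing nine-tenths of your sartan response. Spend the day trying 1 mM ammonium fluoride as its replacement. Plan on roughly tenfold for most sartans, but only a 20–40% change for PFOS and mecoprop. Support for that figure is limited, so run 5 ng/mL replicates both ways, with wide windows and a thorough flush between, and compare mean areas. Switch if the drugs' weaker transitions reach a signal-to-noise ratio of 10 at your new limits.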